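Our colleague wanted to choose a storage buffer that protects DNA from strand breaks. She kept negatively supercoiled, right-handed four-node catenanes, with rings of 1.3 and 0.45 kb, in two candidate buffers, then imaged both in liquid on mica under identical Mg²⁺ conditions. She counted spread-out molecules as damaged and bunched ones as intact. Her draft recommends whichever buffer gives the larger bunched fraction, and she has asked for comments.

This rule could select the more damaging buffer. Mg²⁺ deposition removes most plectonemic crossings, so intact catenanes can lie open. Their right-handed linkage promotes a positive loop, which negative supercoiling suppresses and a nick permits. Bunching may therefore signal damage.

She should check plectoneme loss with unlinked plasmids, then image known intact and deliberately nicked catenanes alongside her samples, scoring untraceable molecules too. Those standards should set the direction of her readout, since the reversal is documented for only one geometry. A gel should confirm the nicked fractions before she recommends either buffer.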